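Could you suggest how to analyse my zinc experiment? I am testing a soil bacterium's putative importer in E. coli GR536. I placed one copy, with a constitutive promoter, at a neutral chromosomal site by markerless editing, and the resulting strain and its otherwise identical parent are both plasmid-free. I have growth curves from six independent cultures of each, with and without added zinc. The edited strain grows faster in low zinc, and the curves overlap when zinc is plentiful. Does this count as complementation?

Most people would start by comparing the edited strain directly with its parent in each medium, and that is the right analysis here.

Such comparisons can mislead in GR536 when the reference carries empty pBAD30. That plasmid promotes lysis by the resident ϕ80 prophage, and cloning an insert reduces the damage, giving a false impression of rescue. Neither of your strains carries a plasmid, so there is no vector damage for your gene to relieve. The shared prophage does not by itself undermine the comparison, and you have no need for extra vector controls or plaque assays.

1. Subtract the medium blank and fit the slope of ln(OD600) against time during exponential growth for each culture.
2. Treat each independent culture as one replicate.
3. Fit growth rate against strain, zinc condition and their interaction. Report the strain difference in each medium with its confidence interval.

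If the interaction supports the low-zinc advantage you describe, report complementation of the growth defect. Measure zinc uptake directly before stating that the protein transports the metal.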